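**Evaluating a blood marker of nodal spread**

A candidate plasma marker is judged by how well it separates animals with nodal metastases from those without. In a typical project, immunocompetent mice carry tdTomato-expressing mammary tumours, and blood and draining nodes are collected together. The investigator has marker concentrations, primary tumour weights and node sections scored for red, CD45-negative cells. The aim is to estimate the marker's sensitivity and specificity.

Both estimates require correct node calls. Follicular dendritic cells are CD45-negative and accumulate tumour-derived tdTomato even without metastasis, so a good marker may appear to miss cases that never existed. Rescore the nodes blind after staining for CD21/35 and IgD. Exclude reticular signal on CD21/35-bright follicular networks and puncta in macrophages, accepting only intact, nucleated, reporter-filled cells. Then compare animals with size-matched primaries, so that tumour bulk does not masquerade as spread. Because the evidence comes from one model, measure the excluded signal to judge its importance locally.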